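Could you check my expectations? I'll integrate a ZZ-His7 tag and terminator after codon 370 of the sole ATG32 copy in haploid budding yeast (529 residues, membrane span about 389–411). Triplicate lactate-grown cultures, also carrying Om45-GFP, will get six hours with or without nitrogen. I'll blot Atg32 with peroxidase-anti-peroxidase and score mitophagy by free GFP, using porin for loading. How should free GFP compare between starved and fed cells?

With functional Atg32, you would expect much more free GFP after nitrogen starvation. Lactate-grown cells deliver mitochondria to the vacuole, where Om45 is degraded and the protease-resistant GFP accumulates.

What undoes this is the position of your tag. A tag and terminator after codon 370 remove residues 371–529, including the membrane span that anchors Atg32 in the mitochondrial outer membrane. The remaining protein keeps its Atg8- and Atg11-binding regions, but cannot tether that machinery to mitochondria, and your haploid has no intact copy to compensate. You may still see a good peroxidase-anti-peroxidase band, since that only requires the ZZ tag. Bulk autophagy will continue, but it captures few mitochondria in six hours.

To keep the receptor functional, tag full-length Atg32 at its N terminus, and compare it with untagged and atg32Δ strains.

As designed, your strain should behave essentially like atg32Δ, with little or no free GFP in either starved or fed cells and no substantial increase on starvation.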